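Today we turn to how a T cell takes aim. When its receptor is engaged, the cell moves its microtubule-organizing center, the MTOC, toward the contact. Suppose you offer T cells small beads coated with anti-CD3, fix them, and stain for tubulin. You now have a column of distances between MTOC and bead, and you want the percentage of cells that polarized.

Each distance arises from two positions, and both can change. The MTOC can travel to the bead, or the cell can swallow the bead and bring it near the MTOC. Jurkat cells can do this efficiently, and a single image plane may hide it. Will control beads save you? No, because non-activating beads may be swallowed less.

So give Jurkat cells something flat. Label them with mouse anti-CD3 on ice, settle them on glass coated with anti-mouse IgG for fifteen minutes at 37°C, then fix, stain and take z-stacks. Score at least seventy unselected cells per condition. A cell counts when both side views show its MTOC centered and at the glass.

Primary T cells can swallow beads too. Add fluorescent anti-mouse IgG after fixing but before permeabilizing, and enclosed beads stay dark. Score only surface contacts, and report how many beads were enclosed or deeply wrapped. We lack dependable uptake rates, so your own count decides. If uptake is common, move to glass, since the leftover cells may be atypical.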